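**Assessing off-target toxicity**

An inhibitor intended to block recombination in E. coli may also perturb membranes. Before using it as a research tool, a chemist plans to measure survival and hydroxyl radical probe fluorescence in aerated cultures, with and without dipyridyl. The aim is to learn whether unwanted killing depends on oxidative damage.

These readings arise from inhibitor and chelator acting together. In one aerobic E. coli strain at least, dipyridyl is nonlethal alone yet increases the probe signal, DNA damage and killing caused by membrane-active SM10. Outcomes differ across laboratories and compounds, so check both readouts for your inhibitor. Failed rescue is inconclusive unless dipyridyl brings fluorescence back to baseline, and increased killing disqualifies the test. Next, compare aerobic and anaerobic cultures without chelator. If killing persists with oxygen demonstrably excluded and little fluorescence left, classify the toxicity as not requiring reactive oxygen.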